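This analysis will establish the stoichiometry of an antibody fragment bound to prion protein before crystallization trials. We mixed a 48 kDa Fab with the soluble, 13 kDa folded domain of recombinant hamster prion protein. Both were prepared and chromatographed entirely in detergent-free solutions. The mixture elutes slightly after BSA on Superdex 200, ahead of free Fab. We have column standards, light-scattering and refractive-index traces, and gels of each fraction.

Calibration plus light scattering is the standard approach, but it can fail for detergent-treated prions, which apparently adsorb until strongly scattering micelles release them near BSA. Labs report mixed results, so check those samples by sedimentation. Expect mostly hundreds of kilodaltons to megadaltons in late disease, and possibly small oligomers earlier or after in vitro amplification.

Our soluble complex has encountered no detergent, so we will proceed normally. We will interpolate apparent mass from the standards, calculate the scattering mass, and assign 1:1 binding if these approach 61 kDa and gels show both partners.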